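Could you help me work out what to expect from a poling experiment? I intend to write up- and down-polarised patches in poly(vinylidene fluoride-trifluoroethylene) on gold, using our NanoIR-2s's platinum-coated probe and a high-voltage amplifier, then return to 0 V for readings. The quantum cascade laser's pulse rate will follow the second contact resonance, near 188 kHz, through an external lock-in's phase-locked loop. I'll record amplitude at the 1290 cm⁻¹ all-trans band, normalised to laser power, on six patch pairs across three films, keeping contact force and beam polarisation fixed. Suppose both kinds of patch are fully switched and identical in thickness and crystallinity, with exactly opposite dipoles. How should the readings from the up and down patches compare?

Let's follow a chain segment through the experiment. Under the biased tip, its CF2 dipoles swing around the backbone and settle pointing up or down, with the chain still all-trans. When we return to 0 V, it waits for minutes while the gold and surface charges screen the polarisation. Could it relax or switch back? This copolymer normally holds its polarisation far longer than that, so we should still be reading the state we wrote.

Next it receives an infrared pulse about every five microseconds. At ordinary imaging power it warms by roughly a few kelvin, well short of a Curie transition tens of kelvin or more above room temperature. Its 1290 cm⁻¹ transition dipole lies along the polar axis, but absorption depends on the square of its projection on the optical field. Reversing the dipole therefore leaves absorption, heating and thermal expansion unchanged.

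Could the probe sense the sign some other way? Heating creates a pyroelectric field, which produces piezoelectric strain, but both coefficients reverse with polarisation, so their product stays the same. That strain is also only roughly a tenth of the thermal expansion or less. Trapped charge or contact potential could add a small asymmetry, but static forces mainly shift the resonance, which our loop tracks.

We should expect essentially equal amplitudes from the up and down patches, with a ratio near one. Both may differ from unpoled film, and their boundaries may show contrast. To confirm that they are oppositely poled, we would use piezoresponse phase, which should differ by about 180°.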